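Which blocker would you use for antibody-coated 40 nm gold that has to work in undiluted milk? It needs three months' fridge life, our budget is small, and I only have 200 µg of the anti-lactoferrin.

I'd use BSA, which is cheap and stores well. Choose a protease-free, IgG-free grade, and avoid milk powder or casein, which can contain lactoferrin.

1. Titrate the antibody on 100 µL gold aliquots at pH 8 to 9, expecting around 10 µg per mL at OD 1.
2. Coat 2 mL for an hour, then block with 1% BSA for 30 minutes.
3. Wash twice at about 4,000 g for 20 minutes.
4. Refrigerate in 10 mM Tris, pH 8.2, with 1% BSA, 5% sucrose and 0.05% azide.

Test binding in milk before scaling up, then monthly. If it clumps or sticks, add 0.1% Tween 20 to the assay, then try fish gelatin. Check diluted milk too, since native lactoferrin can overload a sandwich assay and mimic conjugate failure.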